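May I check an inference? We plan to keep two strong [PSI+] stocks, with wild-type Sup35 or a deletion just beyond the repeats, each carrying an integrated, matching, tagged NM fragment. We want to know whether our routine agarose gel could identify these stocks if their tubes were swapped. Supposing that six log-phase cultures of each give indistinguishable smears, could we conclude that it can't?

Your tracer enters the structures being measured, and a reporter in that position can alter them. This misleads when the result is taken to describe cells without it. Indeed, tagged NM erases this deletion's size shift, even with one matching copy and the native promoter. A claim about the mutation would require fragment-free strains, or a full-length tag validated against them.

You are asking about these stocks as they stand, though, and the fragment is a permanent part of both. Whatever it does belongs in your answer. So yes, indistinguishable smears would mean that your gel can't identify them. Use PCR across the deletion to sort out any swapped tubes.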